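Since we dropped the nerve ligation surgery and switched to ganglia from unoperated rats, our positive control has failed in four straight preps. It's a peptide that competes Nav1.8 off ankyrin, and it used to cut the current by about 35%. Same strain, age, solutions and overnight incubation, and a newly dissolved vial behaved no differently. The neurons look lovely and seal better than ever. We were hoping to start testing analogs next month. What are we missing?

You probably removed the biology your control depends on when you dropped the ligation. Ankyrin seems to retain extra surface Nav1.8 in injured or sensitized neurons, leaving the peptide little to remove at rest. Four failures and a fresh vial make bad luck or a spoiled stock unlikely.

1. Compare old and new vehicle recordings first. If naive current density resembles your old peptide-treated values, that fits, although similar baselines wouldn't exclude it.
2. To avoid surgery, sensitize naive cultures. After the overnight peptide incubation, give each coverslip 250 µM 8-Br-cAMP for 30 minutes at 37°C and record immediately, keeping recording windows short and equal. Confirm that current rises in scrambled controls. This embryonic protocol may need adjusting for adult neurons, so adopt it only if the peptide's effect returns reproducibly. Paw CFA is an intermediate option, though it models inflammation rather than ligation.
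3. If that fails, run ligated and unoperated preps side by side, ideally with shams, using the same aliquot and a scrambled control. Aim for about 16 cells per condition across at least three rats per group, matching ganglion levels and cell sizes. Book provisional surgeries now to allow your usual postoperative interval.

If the ligated neurons also fail, check the peptide lot by LC-MS and binding assay, since a new vial can share a lot's problem, and look for a change in serum or supplement batch.

Hold the analogs until the control works again, using ligated animals if necessary. Meanwhile, you can rank them by ankyrin binding, and keep unstimulated naive neurons as a counterscreen for toxicity or direct block.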